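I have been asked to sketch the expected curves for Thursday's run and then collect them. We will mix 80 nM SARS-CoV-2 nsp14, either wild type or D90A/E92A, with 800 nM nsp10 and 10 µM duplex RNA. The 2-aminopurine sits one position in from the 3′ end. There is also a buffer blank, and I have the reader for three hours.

I can draw a quick plateau for wild type and a flat blank, but the mutant needs measuring. It might lag, since this reporter takes two excisions, and then climb slowly. It might stay flat, as other labs find by FRET and gels. That conflict is unexplained.

I'll read well past the wild-type plateau and cross-check on a gel. Before calling any rise RNase, I'll test each separately purified protein alone, mutant included, then paired at matched concentrations. Comparable activity alone suggests contamination. Activity only after mixing supports intrinsic catalysis, although I couldn't exclude wild-type carryover.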